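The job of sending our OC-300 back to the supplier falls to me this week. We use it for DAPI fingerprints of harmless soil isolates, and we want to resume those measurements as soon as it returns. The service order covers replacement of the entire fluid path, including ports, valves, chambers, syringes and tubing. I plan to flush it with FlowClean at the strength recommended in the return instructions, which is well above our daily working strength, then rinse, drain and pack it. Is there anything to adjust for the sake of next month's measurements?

The question I need to answer is which cells will next touch the surfaces I am cleaning. During normal operation, the next sample is stained in the very chamber that has just been washed. That is when strength matters on this instrument. FlowClean at 10% or neat slightly alters the DAPI fingerprint of live Kocuria rhizophila, and two water rinses do not prevent it, which is the reason for using 1% between measurements.

This time, no sample comes next. Every wetted part is on the replacement order, so next month's isolates will be prepared on surfaces that this flush never reached. Further dilution would protect no data, and it would leave the supplier's cleaning requirement unmet.

My list is therefore short. I will disconnect the cultures, make up the cleaner as the return instructions state, and run it through the full path for the specified time. Then I will rinse, drain, empty the waste and complete any return paperwork. The sampler goes back cleaned at the recommended strength.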